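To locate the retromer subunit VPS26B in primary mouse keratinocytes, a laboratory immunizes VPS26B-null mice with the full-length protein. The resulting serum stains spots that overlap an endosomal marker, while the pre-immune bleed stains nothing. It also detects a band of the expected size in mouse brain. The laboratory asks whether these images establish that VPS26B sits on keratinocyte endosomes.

Fluorescence arises wherever any antibody in the serum binds. Some antibodies may bind the endosomal paralog VPS26A, because a mouse's tolerance to its own proteins is incomplete. Pre-immune serum cannot reveal antibodies that immunization induced.

Let T be VPS26B abundance, P be VPS26A abundance and r be the relative reactivity toward VPS26A. If contributions add linearly, the signal is proportional to T + rP, and the target's share is T/(T + rP). As T approaches zero, that share vanishes while the endosomes can stay bright.

The first task is therefore to measure T and P in these keratinocytes, for which brain is no substitute. Blot 25 µg of their lysate beside brain and probe for both proteins, starting with 2–8 ng of purified standards. Next, test for cross-reactivity by assigning the bands through knockout or verified knockdown of each protein.

Because fixation can change r, also stain wild-type, VPS26B-null and VPS26A-depleted keratinocytes identically. Signal surviving in the null cells is not VPS26B. Adsorb cross-reactive serum against VPS26A and retest it, or change cells if VPS26B is undetectable. Until then, report only endosomal labeling.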